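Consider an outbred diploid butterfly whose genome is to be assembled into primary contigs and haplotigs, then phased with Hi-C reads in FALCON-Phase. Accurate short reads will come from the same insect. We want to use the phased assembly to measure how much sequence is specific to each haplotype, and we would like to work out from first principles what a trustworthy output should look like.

A single-copy k-mer shared by both haplotypes appears in the reads at about full depth, while one confined to a single haplotype appears at half depth. Merely swapping blocks between haplotypes should preserve nearly all of both kinds, along with total length.

Default placement also cuts away unaligned ends, however. Let B be primary plus haplotig length before phasing, A the same sum afterwards, and U the length of unplaced haplotigs absent from the output. The remaining net loss is then L = B − A − U. We must take A from unzip-style output, since pseudohaplotypes repeat shared sequence. L can amount to tens of megabases, but with a solitary cassava assembly to go on, we cannot predict it for a butterfly.

Length cannot tell us whether the lost sequence mattered. Removing a redundant copy leaves its k-mers elsewhere, whereas removing haplotype-specific sequence enlarges the half-depth peak of missing k-mers. We therefore run Merqury before and after phasing.

It follows that we keep the default when that peak and completeness stay level. When trimming removes unique k-mers, we extend placement in coords2hp.py to whole haplotigs and require their return.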